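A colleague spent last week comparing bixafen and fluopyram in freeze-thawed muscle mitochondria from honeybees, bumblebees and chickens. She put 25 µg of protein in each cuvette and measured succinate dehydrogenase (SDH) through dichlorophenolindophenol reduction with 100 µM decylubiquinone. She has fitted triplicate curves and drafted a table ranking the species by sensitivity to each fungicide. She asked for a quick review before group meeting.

Most people would reach for this dye assay first, but its added quinone competes with both fungicides and makes them look weaker. The bias may differ among species, so the ranking is insecure. Its size is uncertain.

She should repeat the work without added quinone, measuring succinate:cytochrome c reductase. Preparations should be matched for uninhibited SDH activity, because IC50 varies with activity even at equal protein. In phosphate buffer containing EDTA, cyanide and rotenone, but no antimycin, she should preincubate with 10 mM succinate, then fungicide at constant DMSO. Adding 50 µM oxidized cytochrome c starts the reaction at 550 nm. Malonate-corrected rates, relative to vehicle, give the IC50.

Every compound and species also needs a titration on 20 mM glycerol-3-phosphate, which reaches complex III through endogenous quinone without SDH. A much higher IC50 supports SDH as the target. Bixafen in honeybees may give close values, in which case both complexes may contribute.

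She can confirm competition by seeing whether 80 µM decylubiquinone reduces percent inhibition against an equally supplemented vehicle. The revised table should claim neither binding constants nor animal toxicity.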